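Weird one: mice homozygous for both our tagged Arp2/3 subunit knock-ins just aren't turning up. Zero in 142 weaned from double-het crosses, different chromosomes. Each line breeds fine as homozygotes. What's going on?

The likeliest explanation is synthetic lethality between the tags. You'd expect about nine double homozygotes in 142, and the chance of none is roughly 1 in 10,000. Each tag probably costs Arp2/3 a little activity or stability, and with no untagged copy of either subunit, function falls below what development needs.

First rule out genotyping by running each locus separately on known homozygous controls and retyping pups scored as homozygous at one locus and heterozygous at the other. Expect about 18 of each of those two classes. A shortage suggests a dosage effect and shows which tag is more costly.

Next, find when they die. If fertile, cross those two classes to get one double homozygote in four. Genotype newborns, including dead pups, and E10.5 embryos, counting resorptions. If they're already missing, check blastocysts, since severe Arp2/3 loss kills early. Westerns and co-immunoprecipitation from embryos or cells carrying three tagged alleles can reveal instability or poor assembly. Normal results would point towards impaired activation or branching.

To fix it, move or shrink the more suspect tag, guided by the branch junction structure, and test the pair in cells before making another mouse. Meanwhile, use double heterozygotes or healthy animals with three tagged alleles, remembering that only some complexes will carry both labels.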